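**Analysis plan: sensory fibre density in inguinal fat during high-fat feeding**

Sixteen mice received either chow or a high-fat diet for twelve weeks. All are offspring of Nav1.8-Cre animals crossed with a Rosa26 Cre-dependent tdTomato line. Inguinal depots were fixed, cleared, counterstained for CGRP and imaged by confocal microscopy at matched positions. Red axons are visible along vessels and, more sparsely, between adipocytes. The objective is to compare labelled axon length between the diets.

**Suitability of the label.** Sparse fluorescence in this depot can be misleading when the reporter is delivered by systemic AAV9 under hSyn1, which may omit CGRP-positive and tyrosine hydroxylase-positive fibres. That finding varies among laboratories and calls for a co-staining check, with EF1α as the preferred replacement. Our animals inherit their reporter, so labelling involves neither viral delivery nor the hSyn1 fragment. We will analyse tdTomato directly.

**Measurement.** An analyst blind to diet will segment and skeletonise the axons with fixed settings. Length per tissue volume will be recorded separately for perivascular and parenchymal regions. Overlap with CGRP will serve as routine confirmation of the label. Because larger adipocytes spread fibres apart, we will also report length per adipocyte.

**Comparison.** Fields will be averaged within each mouse, and diets will be compared by Welch's t-test, with the difference and its 95% confidence interval reported. Conclusions will refer to axons of the Nav1.8 lineage.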